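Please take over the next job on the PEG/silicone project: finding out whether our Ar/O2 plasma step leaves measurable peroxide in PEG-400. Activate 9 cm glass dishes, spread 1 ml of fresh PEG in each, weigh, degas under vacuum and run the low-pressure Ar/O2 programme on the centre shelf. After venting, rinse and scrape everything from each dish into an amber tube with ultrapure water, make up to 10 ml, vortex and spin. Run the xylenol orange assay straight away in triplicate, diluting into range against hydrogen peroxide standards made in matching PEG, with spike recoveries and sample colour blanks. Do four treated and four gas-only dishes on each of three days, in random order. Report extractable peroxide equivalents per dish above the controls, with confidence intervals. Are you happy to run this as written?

The PEG begins as a film roughly 0.16 mm thick if spread evenly over a 9 cm dish. Under vacuum it loses dissolved air and water, but PEG-400 itself is barely volatile, and degassing beforehand limits spattering. Activated glass could contribute a little oxidant, and even fresh PEG may contain some peroxide, but the gas-only dishes share both backgrounds.

During treatment, radicals form near the surface and react with oxygen, potentially producing hydroperoxides and hydrogen peroxide. Some product may decompose with warming or be pumped away, and some may form as remaining radicals meet air on venting. This would complicate a measurement of total production, but the question is what the step leaves behind. Uneven oxidation is also of little concern because the whole film is collected. Any crosslinked material lost in the spin falls outside the stated extractable quantity.

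After collection, the peroxide sits in roughly ten percent PEG in clean water. Amber tubes and immediate assay leave little opportunity for decay or further oxidation. In the reagent, it oxidises ferrous iron to give the coloured xylenol orange complex. PEG can alter that colour yield through radical side reactions, but standards in matching PEG account for this. Plasma-generated acids or other fragments might bind iron or suppress the response, which the spike recoveries should reveal, while sample blanks cover yellowing and haze. Dilution into range guards against saturation.

Organic hydroperoxides need not respond exactly as hydrogen peroxide does, so the assay cannot give an absolute count of peroxide groups. Reporting equivalents already respects that limit. Expressing them per dish also avoids errors from any mass lost during treatment.

None of these risks seems likely to mislead on the question asked, so the job should go ahead as written. Confidence is fairly high that a clear excess over the controls would reflect extractable peroxide left by the plasma step, while a null result would place a useful upper limit on it.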